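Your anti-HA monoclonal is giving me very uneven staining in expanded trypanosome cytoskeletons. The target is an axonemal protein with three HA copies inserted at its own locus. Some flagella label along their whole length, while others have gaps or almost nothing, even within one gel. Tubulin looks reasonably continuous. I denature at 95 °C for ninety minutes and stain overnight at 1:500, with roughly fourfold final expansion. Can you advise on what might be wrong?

The likeliest cause is marginal HA labelling, through too little antibody reaching a sparse target. Fourfold expansion dilutes epitopes about 64-fold by volume, and tubulin is abundant enough to look continuous even when staining is inefficient. Try anti-HA at 1:100 to 1:250 in PBS with 2% BSA, using a small piece of gel shrunk in PBS, fully submerged and rocking. Follow the overnight incubation with three hours at 37 °C, and give the secondary three hours at 37 °C too. Check your existing stacks first, as signal that fades with depth or away from the edges points to poor access.

Next I'd suspect epitope loss during denaturation or anchoring. Ninety minutes at 95 °C is standard for trypanosomes, but some targets tolerate it poorly. Compare 30, 60 and 90 minutes on pieces of one gel, staining each at 1:500 and 1:100. Improvement with concentration implicates staining, while improvement with shorter heating implicates denaturation. Measure expansion each time, because insufficient denaturation can distort or break axonemes, and use fresh formaldehyde and acrylamide anchoring solution.

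The variation could also be there before expansion, so run ordinary immunofluorescence on whole cells and cytoskeletons, with the untagged parent as a control. Negative whole cells suggest a mixed population that needs cloning. Gaps appearing only in cytoskeletons suggest extraction of the protein, so shorten the detergent step or expand whole cells. A consistent difference between old and new flagella may be biological.

If unexpanded staining is uniform and the gels stay patchy, try another anti-HA clone or move to a tag with more epitopes, such as spaghetti monster HA. It also helps to put HA in the 488 or 568 channel, since Alexa Fluor 647 can perform poorly in gels expanded in water.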